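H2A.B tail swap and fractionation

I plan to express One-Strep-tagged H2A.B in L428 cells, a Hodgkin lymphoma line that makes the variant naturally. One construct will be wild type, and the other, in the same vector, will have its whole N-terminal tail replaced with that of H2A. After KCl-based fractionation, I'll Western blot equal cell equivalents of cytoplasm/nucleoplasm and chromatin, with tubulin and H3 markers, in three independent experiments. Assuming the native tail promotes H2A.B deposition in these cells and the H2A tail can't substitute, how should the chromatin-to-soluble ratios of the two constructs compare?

If your ratios misled you despite clean tubulin and H3 blots, I would first look at the introduced proteins, since those markers say nothing about tagging or expression. Excess histone could saturate deposition and collect in the soluble fraction. However, both constructs share a small tag, vector and host, including the same endogenous H2A.B competition. These factors may shift both ratios, but reversing their order would take a substantial expression difference or a tag effect specific to one tail. Nothing here suggests either, and your blots will reveal a large expression mismatch. Detect both through the Strep tag, because the swap could remove an H2A.B antibody epitope.

The other step your markers could miss is salt extraction. H2A.B nucleosomes are less stable than canonical ones, so KCl could release some H2A.B while H3 stays in the pellet. To erase the comparison, it would have to strip most of both proteins or preferentially remove wild type. Both retain the same histone fold and shortened docking domain, which account for much of that instability, so ordinary fractionation conditions applied equally are unlikely to do this.

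Under your assumption, wild-type H2A.B should have the higher chromatin-to-soluble ratio. The tail-swapped protein should show a smaller share in chromatin and a larger share in cytoplasm/nucleoplasm, although it need not disappear from chromatin. Your design is suitable for detecting that difference.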